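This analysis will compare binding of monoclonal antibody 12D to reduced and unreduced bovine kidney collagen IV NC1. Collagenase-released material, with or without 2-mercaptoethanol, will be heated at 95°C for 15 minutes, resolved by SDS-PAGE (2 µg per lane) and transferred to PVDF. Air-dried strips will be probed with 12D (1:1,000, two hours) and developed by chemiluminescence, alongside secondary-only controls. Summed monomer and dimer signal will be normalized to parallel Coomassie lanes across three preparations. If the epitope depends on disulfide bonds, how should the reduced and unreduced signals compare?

Your comparison depends on the unreduced protein keeping its epitope while the reduced protein loses it. Heating in SDS will dissociate the NC1 hexamer and disrupt much of its folding, so it is fair to ask whether both samples could go blank. However, each NC1 domain has six internal disulfides, which should largely survive 15 minutes at 95°C without reductant. They hold the local loops together and help structure recover on the membrane. Provided 12D works on blots and you rewet the dried PVDF properly, the unreduced material should remain reactive.

The opposite concern is that, without alkylation, reduced cysteines could reoxidize during transfer and drying. Some will, but erasing the difference would require a large share of the molecules to regain the correct pairings. With twelve cysteines in an unfolded chain immobilized on PVDF, that is unlikely, and a faint residual band is the more plausible consequence. Mercaptoethanol can also diffuse into neighbouring lanes, so leave a gap between reduced and unreduced samples.

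Reduction could also change how signal is distributed among bands. NC1 dimers are held largely by sulfilimine cross-links, and their mobility and proportion may change after heating with reductant. Summing monomer and dimer signal and normalizing to the matching Coomassie lanes deals with that, and any modest difference in transfer would not mimic near-complete loss of binding.

If the epitope depends on disulfide bonds, you should see clear unreduced signal at roughly 25 kDa and 50 kDa for monomers and dimers, and much weaker or absent signal after reduction. The reduced protein should still be evident by Coomassie, typically migrating a little more slowly, and the secondary-only strips should be blank. The normalized reduced-to-unreduced ratio should be well below one, probably near background.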